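Can an enzyme be inhibited when nobody has added inhibitor? Human UDP-glucose dehydrogenase can. When made in E. coli, it picks up a metabolite resembling its natural inhibitor and keeps it through dialysis. Its uninhibited behaviour appears once a borate wash strips the metabolite away. In general, what a sample receives includes whatever its biological surroundings contribute.

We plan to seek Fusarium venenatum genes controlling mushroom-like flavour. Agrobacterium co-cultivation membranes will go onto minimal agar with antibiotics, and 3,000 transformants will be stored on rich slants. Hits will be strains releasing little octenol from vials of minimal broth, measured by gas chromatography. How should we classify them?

Selection appears to exclude an input, yet potential producers of it are present, so strains that need it may seem not to.

| Part | Enzyme | Fungus |
|---|---|---|
| Omitted input | Inhibitor | Nutrients |
| Unplanned source | E. coli | Possibly bacteria and untransformed hyphae |
| False inference | Sluggishness is intrinsic | Survivors feed themselves |

Starving mutants would therefore be filed as flavour mutants. The match has limits: fungal cross-feeding is unconfirmed, and living suppliers call for isolation as well as washing.

Minimal selection after co-cultivation can recover strains that barely grow on that medium alone, and a growth-dependent screen enriches for them. Keep auxotrophy open as a class until tested. Purify hits from single spores on rich medium, confirm the absence of bacteria, and spot equal numbers of washed spores separately on rich, selection and screening media without antibiotics. Compare with the parent after a week.

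Poor growth everywhere suggests a general defect, while normal growth keeps a flavour candidate in play. Good growth only on rich medium suggests auxotrophy, which you should confirm by finding a supplement that restores both biomass and octenol.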